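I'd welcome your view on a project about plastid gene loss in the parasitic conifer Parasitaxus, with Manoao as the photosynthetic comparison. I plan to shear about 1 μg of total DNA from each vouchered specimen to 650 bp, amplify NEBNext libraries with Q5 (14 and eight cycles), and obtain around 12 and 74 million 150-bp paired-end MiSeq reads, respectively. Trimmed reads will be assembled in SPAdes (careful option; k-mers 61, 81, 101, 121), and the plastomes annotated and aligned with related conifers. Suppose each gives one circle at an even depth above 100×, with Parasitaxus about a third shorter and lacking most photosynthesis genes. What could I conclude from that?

Let's ask what could make a complete plastome look a third shorter. SPAdes could misjoin repeats, particularly those longer than our 650 bp inserts, and conifer plastomes can also exist in alternative arrangements. That could affect gene order. To fake this gene loss, however, the assembler would have to omit tens of kilobases from several locations, preferentially removing photosynthesis genes, and still close an evenly covered circle. That is very unlikely, and we would find the omitted sequence in other contigs at plastid depth. Any particular inversion can be checked against read pairs spanning its junctions.

We might also wonder whether fewer reads and 14 PCR cycles left holes in the Parasitaxus library. Amplification bias can thin out regions of extreme base composition, but here it would have to erase dozens of genes while leaving their neighbours above 100×. We would expect ragged coverage and broken contigs from that, and we have neither.

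So we can conclude that Parasitaxus has a truly reduced plastome. With Manoao and the other conifers retaining those genes, we can place the losses on the Parasitaxus lineage, consistent with loss of photosynthesis and relaxed selection accompanying its parasitic life. The alignments will let us separate deleted genes from pseudogenes, and any intact gene-expression machinery would suggest that the plastid still performs other functions. The plastomes alone won't tell us whether copies of the missing genes survive in the nucleus, or whether the losses began before or after parasitism arose.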